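Calcium uncaging is used to time a signal's journey along a cell: a flash frees calcium from a chemical cage at one end. If an attached pipette delivers the cage, the journey can become slower and falsely lopsided, probably because the continuing supply mops up the released calcium.

Yeast researchers follow prion clumps by adding a labelled piece of the prion protein. That piece can abolish a real difference in clump size between mutant and normal strains, possibly by drawing in the cell's clump-splitting machinery. Strains without the piece show what the mutation does alone.

Each reporter takes part in the events it is meant to witness.

**Exercise**

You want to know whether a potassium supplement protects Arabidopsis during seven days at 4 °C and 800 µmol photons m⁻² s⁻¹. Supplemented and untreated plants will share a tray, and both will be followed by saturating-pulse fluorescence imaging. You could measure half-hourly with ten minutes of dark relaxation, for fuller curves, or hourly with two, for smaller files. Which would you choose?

**Solution**

The options differ in how much measuring the living system must absorb, and a measurement that acts on its target becomes a second treatment, even for controls. Like the replenished cage, repeated pulses may hold back the process being followed, here photosynthesis. Like the labelled piece, they may also distort a comparison: the supplement could appear to prevent cold injury when it really eases measurement stress. Unlike the pipette or label, however, pulses cannot be dropped from this assay, so they must be rationed.

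Choose the hourly schedule. In cold, bright light, faster pulsing can inhibit Arabidopsis substantially even though it adds little to daily light, and darkness much beyond two minutes reportedly brings its own stress. These limits rest on slight evidence, with no established mechanism. Give each group some plants measured only before dawn, compare Fv/Fm daily, and go beyond 60 minutes if the hourly plants show a deficit.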